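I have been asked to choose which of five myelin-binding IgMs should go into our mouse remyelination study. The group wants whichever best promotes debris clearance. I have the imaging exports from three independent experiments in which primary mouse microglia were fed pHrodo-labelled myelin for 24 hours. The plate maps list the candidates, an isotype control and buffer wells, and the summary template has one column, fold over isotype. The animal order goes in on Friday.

Before picking a winner, I need to know whether any candidate raises uptake at all. The template cannot tell me, because control IgM can push the 24-hour signal below vehicle. With T for candidate, C for isotype and V for vehicle, T/C = (T/V)/(C/V). If the control took 30% off uptake, a useless antibody would score 1.43. A shared denominator preserves the ranking, but I could still be ordering mice for the best of five inactive antibodies.

My order of work will be as follows.

1. I will confirm that every plate had all three conditions with cells and myelin, in matched, preservative-free buffer. Cell-free buffer wells would mean a rerun.
2. I will check for a complement source, such as 0.5% serum without heat inactivation, since real enhancement can vanish without one.
3. I will subtract background and take the area under each 24-hour curve, ideally from images two hours apart.
4. I will calculate T/V, C/V and T/C within each experiment. For three experiments, the 95% interval is the mean log ratio ± 4.30 × SD/√3, transformed back.
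5. I will shortlist only candidates whose T/V interval lies above 1, and call them specific only if T/C does too. Passing T/C alone leaves stimulation unproven. The group gets all three ratios.

For the finalist, I want matched doses of candidate and control at 20 and 80 µg/mL, testing each vehicle-normalized slope against zero. Enhancement should shrink with Fc blockade and disappear with unrelated membranes. Cytochalasin D only establishes internalization, because it stops basal uptake too. I will confirm with lysate CNPase, keeping both controls, since an early lysate may show no suppression.

The evidence for suppression comes from one laboratory and one control product, so I cannot assume its size here. If our C/V departs from 1, I will try a second nonbinding IgM.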